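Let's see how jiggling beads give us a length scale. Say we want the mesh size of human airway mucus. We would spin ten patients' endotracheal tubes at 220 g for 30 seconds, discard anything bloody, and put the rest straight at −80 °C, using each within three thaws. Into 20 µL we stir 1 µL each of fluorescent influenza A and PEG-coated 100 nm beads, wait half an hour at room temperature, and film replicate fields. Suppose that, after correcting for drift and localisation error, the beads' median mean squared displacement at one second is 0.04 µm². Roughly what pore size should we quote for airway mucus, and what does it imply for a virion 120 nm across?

I can get a length from this in two ways. Taking the displacement as two-dimensional, its root mean square is 200 nm, which, allowing for the bead's own size, suggests a cage roughly 250–300 nm across. Alternatively, I can treat the bead as held elastically, with G ≈ 2kT/(3πa × MSD). A radius of 50 nm gives about 0.4 Pa, and the mesh size, (kT/G)^(1/3), comes to about 210 nm.

Both routes assume that the network is confining the beads. In water they would cover roughly 18 µm² in a second, about 450 times more, and a good PEG coat makes sticking an unlikely explanation for the median. The displacement may not have reached a true plateau at one second, so I regard the result as an effective mesh size.

Could I be measuring freezer damage? Ice can concentrate mucins locally and rearrange the gel. However, the disulphide-linked polymers largely survive freezing, and their entanglements and weak associations re-form on thawing. The cube root also protects me, since a twofold change in displacement shifts the elastic estimate by only 26%, and a twofold error in mesh size needs an eightfold change. Prompt storage at −80 °C and at most three thaws are unlikely to do that.

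I also consider the additions. They dilute the mucus by about 9%, which should widen the mesh by only roughly 5–10%, while virions sparse enough to track individually are too few to crosslink the bulk gel.

I would quote an effective pore size of roughly 200 nm, with 200–300 nm reflecting the choice of model and individual pores varying more widely. A 120 nm virion fits through the typical opening, though it will be hindered and sometimes caught in tighter regions. If it moves much more slowly than the similarly sized beads, I would suspect adhesion to mucus, because size alone should not exclude it.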